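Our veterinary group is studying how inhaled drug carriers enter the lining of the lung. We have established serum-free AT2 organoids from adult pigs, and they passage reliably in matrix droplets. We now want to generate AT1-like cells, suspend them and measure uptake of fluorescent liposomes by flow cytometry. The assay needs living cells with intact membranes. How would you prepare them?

Start by supplementing your unchanged growth medium with a LATS inhibitor, such as 10 µM TRULI, for one week. In adult human organoids, this induces AGER while growth continues. Also removing Wnt activators and growth factors, as is usual, can yield shrunken clusters whose cells are damaged on separation, distorting uptake. Allow up to half an hour in warm TrypLE, pipetting and checking every four minutes. Gate on AGER, anticipating a mixture with mainly transitional positives. Pig cells may differ, so verify your antibody and compare both media by live AGER-positive singlets per droplet.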